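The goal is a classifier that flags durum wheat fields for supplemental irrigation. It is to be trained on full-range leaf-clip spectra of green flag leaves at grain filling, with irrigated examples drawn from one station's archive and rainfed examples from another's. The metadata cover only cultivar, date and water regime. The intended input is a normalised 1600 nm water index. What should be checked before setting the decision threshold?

**Risk.** The classifier may partly learn which leaf face each station scanned. The lower face of these leaves reads wetter on 1600 nm indices. If the irrigated examples are lower faces and the rainfed ones upper faces, the separation is inflated, and a dry field later scanned from below could miss its irrigation. Cross-validation within the archives will not expose this.

**Check.** Ask both stations which face they used. If both kept to the same one, retain the index and require that face in all future scans.

**Fix when faces are mixed or unknown.**

1. Fit the PROSPECT 5 leaf model to every spectrum and extract equivalent water thickness. In this material it distinguishes irrigated from rainfed plants with no detectable dependence on face.

2. Train the classifier and set the threshold on that quantity.

3. If the threshold is to be quoted as absolute water content, check fitted values for some fresh leaves against (fresh mass − dry mass)/area.

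4. Collect all new scans on one recorded face.

Unless the stations can confirm a common face, build the classifier on equivalent water thickness.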